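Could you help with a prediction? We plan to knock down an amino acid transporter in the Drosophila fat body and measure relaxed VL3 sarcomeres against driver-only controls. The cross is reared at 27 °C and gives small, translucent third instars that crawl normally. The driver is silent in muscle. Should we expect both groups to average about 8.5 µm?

Your manipulation changes the whole animal, while your measurement is meant to describe one part. When overall size leaks into a local measure, groups can separate with nothing wrong locally. Brain imagers meet this when scaling scans to a template: small heads get an oversized striatum, only its brightest core is sampled, and tracer binding reads high.

In larvae the bias runs the other way, since sarcomeres can lengthen with growth even within an instar. Your knockdown may therefore read short, suggesting a specific signal from fat to muscle that needn't exist. Fibres 10% shorter would cost about 0.85 µm under fully proportional scaling, and probably less in practice.

Not every lab finds the same relationship, so estimate your own slope of sarcomere length against fibre length. Dissect spare larvae, pin them alike, and compare larval means using only VL3 fibres in a shared range, such as 400–500 µm. Keep Tubby out of the controls, as it shortens sarcomeres, and confirm that crawling stays normal, as underused muscle can develop longer ones.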